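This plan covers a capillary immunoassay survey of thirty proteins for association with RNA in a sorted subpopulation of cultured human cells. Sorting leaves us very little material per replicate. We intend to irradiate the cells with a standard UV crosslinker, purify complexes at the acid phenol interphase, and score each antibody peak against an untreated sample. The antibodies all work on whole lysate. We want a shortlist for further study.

We will crosslink with 0.1% formaldehyde for 10 minutes at room temperature instead, quenching with 125 mM glycine for 5 minutes. Whatever the detector, UV retains so little bound protein that real binders could score negative in samples this small. Mild formaldehyde recovers much more while remaining selective. That selectivity has been checked only narrowly, so our first run must show RNase-dependent release of hnRNP C and exclusion of actin and histone H3. Shortlisted proteins may be indirect partners, and we will pool cells for UV tests of direct binding.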